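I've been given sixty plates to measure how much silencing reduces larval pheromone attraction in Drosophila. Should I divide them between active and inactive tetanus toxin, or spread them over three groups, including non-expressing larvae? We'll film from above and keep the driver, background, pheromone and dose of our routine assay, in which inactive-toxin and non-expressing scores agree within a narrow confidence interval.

The two-group design rests everything on a control that makes a foreign protein. If such a control shares some of the treatment's effect, the subtraction removes that share and the effect looks too small. Inactive toxin can do this, leaving larvae partway between normal and silenced.

But the error requires a gap between inactive-toxin and non-expressing animals, and for our conditions any gap is known to be small. The narrow interval is what persuades me, since a merely nonsignificant difference wouldn't. We're also changing nothing on which that agreement depends.

I'll therefore take the first option, with thirty plates per genotype, run together. I'll score time on pheromone minus time on control, divided by total time, and report the difference between genotypes as the silencing effect.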